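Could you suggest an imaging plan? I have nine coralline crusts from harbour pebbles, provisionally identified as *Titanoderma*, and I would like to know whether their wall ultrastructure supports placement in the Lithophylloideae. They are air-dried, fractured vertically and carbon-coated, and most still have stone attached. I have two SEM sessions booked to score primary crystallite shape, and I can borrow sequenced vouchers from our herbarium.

Aim for the hypothallus, the cells growing directly on the stone, and image the vouchers first. In *Lithophyllum*, this tissue shows regular rhomboidal plates, while the perithallus and usually the epithallus look ragged or granular. A convenient field higher in the crust could therefore give you the wrong type.

That evidence is qualitative and other labs' results are mixed, so spend your first session checking whether it holds in sequenced *Titanoderma*. Include vouchers from other subfamilies, since hypothallial rhomboids may occur there too.

In the second session, locate each crust's basal layer. Where it is damaged, look for prostrate cells covering a buried conceptacle. Magnify the boundaries between filaments and examine the outermost wall layer face-on, ignoring the radial rods and the grainy lumen lining. *Lithophyllum* plates are about 0.3–0.4 µm across, which gives you a starting scale.

Confirm each score in several cells, note the tissue, and compare it with that same tissue in the vouchers. If the references bear out the distinction, rhomboidal plates with radial secondary rods would support your placement.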